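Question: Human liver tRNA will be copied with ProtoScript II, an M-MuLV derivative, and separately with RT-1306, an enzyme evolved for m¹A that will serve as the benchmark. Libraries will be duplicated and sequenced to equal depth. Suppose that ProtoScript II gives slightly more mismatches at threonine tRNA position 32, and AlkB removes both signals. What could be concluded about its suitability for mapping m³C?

Model answer: The benchmark owes its authority to a different substrate. Excellence at one modification need not transfer to another, so departures from such a standard are not necessarily errors. Treating RT-1306 as the truth would make ProtoScript II's extra mismatches look like noise, and a useful enzyme would be rejected, although the AlkB response ties its signal to methylation.

The result supports using ProtoScript II. It is known to bypass m³C with heavy misincorporation, stopping less than HIV-1 RT and mutating slightly more than either HIV-derived enzyme. The mechanism is unknown, and the order may depend on sequence and buffer. Mapping should proceed in its supplied buffer with 1 mM dNTPs and 10 mM DTT, for one hour at 42 °C and then 16 hours at 35 °C, keeping the AlkB control.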